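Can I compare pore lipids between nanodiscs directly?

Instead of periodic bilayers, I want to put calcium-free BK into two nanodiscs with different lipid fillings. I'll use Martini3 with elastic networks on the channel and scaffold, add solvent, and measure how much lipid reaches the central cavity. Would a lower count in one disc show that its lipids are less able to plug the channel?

Not by itself, because the count can depend on cavity water. In bilayers, calcium-free Aplysia BK with intersubunit elastic bonds stays wet in Martini3 despite usually drying atomistically. Little lipid enters until water is excluded, and then the composition difference nearly vanishes. That is a reason to check your discs against atomistic hydration data for the same state. Should only the atomistic cavity dry, your best bet is to repeat each disc with water repelled from the cavity, changing nothing else, and give the wet and dry comparisons separately.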